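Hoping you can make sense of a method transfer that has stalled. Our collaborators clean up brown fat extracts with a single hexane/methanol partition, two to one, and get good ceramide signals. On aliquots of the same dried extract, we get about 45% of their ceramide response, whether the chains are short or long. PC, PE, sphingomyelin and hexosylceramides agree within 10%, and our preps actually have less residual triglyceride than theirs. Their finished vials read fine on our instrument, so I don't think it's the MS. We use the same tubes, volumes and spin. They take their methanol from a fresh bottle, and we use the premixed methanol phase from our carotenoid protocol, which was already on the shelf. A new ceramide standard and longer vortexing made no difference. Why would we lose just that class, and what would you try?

My best bet is water in your premixed methanol. Carotenoid partitions commonly use 90 to 95% methanol, whereas your collaborators use it neat. Water makes the lower phase a poorer solvent for ceramides, which have only a small, uncharged headgroup, so more leave with the hexane. As little as 5% can roughly halve the signal, for short and long chains alike. Phospholipids, sphingomyelin and hexosylceramides are polar enough to stay behind. Water also excludes triglyceride more effectively, which explains your cleaner preps, and longer vortexing cannot change an equilibrium.

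Look up the recipe, then partition aliquots of one extract in triplicate with your premix and with fresh methanol containing 0%, 2% and 5% water. Keep both layers, dry them and add equal labeled ceramide just before injection, diluting the oily upper fractions as needed. If dry methanol restores the signal and the missing ceramide appears in the hexane from the others, you have your answer.

The fix is then fresh, tightly capped methanol and thoroughly dried extracts. Spin and collect cold, because dry methanol and hexane become increasingly miscible with warmth, and don't add water to sharpen the boundary. Expect your triglyceride carryover to rise to their level. If that is too much, a measured 2% water should remove most of it at some cost in ceramide, but check this for brown fat and have both labs use the same mixture. If recovery still falls short, back-extract the hexane once or twice with hexane-saturated methanol, pool the lower layers and recheck carryover. This can also rescue any upper layers you have saved.

If the ceramide isn't in the hexane, an additive or contaminant in the premix may be suppressing its ionization or shifting its adducts. A weak signal from the standard added just before injection would reveal that, and fresh methanol should cure it too. If fresh methanol doesn't help, borrow their hexane and match their working temperature, with aminopropyl SPE as the fallback.

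For real samples, add labeled ceramides before extraction, and write the solvent composition into the shared protocol. I would repeat the affected preps rather than apply a correction factor.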